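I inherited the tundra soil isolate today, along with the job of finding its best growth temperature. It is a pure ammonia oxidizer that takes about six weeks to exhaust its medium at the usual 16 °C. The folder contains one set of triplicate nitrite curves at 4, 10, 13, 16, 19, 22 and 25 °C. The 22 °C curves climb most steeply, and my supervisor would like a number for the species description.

I can't yet tell whether 22 °C is sustainable. An early lead can fade, and keep fading past the second passage. I'll take 19, 22 and 25 °C through three passages or more alongside the 16 °C control, keeping dilution and nitrite at transfer fixed. Each time, I'll fit ln(nitrite) against days during exponential growth. Any temperature whose slope or final nitrite keeps slipping against the control is out, and the quickest steady one goes in the description. I'll warn my supervisor that the cold bottles need about a year.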